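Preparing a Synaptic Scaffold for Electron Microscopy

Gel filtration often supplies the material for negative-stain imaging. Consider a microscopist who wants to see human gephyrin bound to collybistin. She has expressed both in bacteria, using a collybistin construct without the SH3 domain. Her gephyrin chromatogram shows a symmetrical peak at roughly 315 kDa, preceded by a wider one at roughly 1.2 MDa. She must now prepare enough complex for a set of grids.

The tidier peak is the poorer starting material. It holds trimers, which in buffer alone form no collybistin complex that survives the column, probably because their E domains are restrained from dimerizing. The wider peak holds higher oligomers, which assemble without help. Brain lipids bring trimers to a similar yield, but higher oligomers and lipids together are the most productive.

Collect the two peaks separately and try each with and without Folch fraction I, dissolved in buffer containing 1% dodecyl maltoside. Use about 17 µM each of gephyrin, collybistin and lipid. After 30 minutes on ice, centrifuge and load onto Superose 6 in reducing Tris (pH 7.5, 150 mM NaCl), including 0.01% detergent for lipid samples. Make grids from void fractions containing both proteins, provided that neither accumulates there when run alone with the same micelles.

The apparent size, above 5 MDa, is not a true mass. Because this behavior is documented under few conditions, verify it for each construct, and test receptor-loop binding to guard against imaging denatured protein.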